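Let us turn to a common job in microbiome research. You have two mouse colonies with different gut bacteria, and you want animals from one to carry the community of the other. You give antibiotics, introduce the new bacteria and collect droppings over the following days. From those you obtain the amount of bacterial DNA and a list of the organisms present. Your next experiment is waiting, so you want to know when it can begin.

Bacterial numbers can recover long before community membership does. Stop the antibiotics, transfer nothing, and the gut refills within days. So a normal load cannot tell you that your transfer worked.

Instead, use untreated animals to identify variants characteristic of each colony. Then ask whether recipients have gained nearly the full donor set and kept few of their own, compared with mice given only antibiotics.

How long will that take? Delivery makes the difference. Gavage, whether of faeces or caecal contents, takes about a week. But put one depleted Jackson female in a clean cage with one untreated Taconic female, leave them together, and expect a donor-like community in about a day. Sample on days one and three, and you can reasonably begin on day three, checking weekly afterwards. Those timings have a narrow basis, so confirm them in your own facility.

And remember that transfers have a direction. Gavage from colony A may establish in B while the reverse fails, antibiotics notwithstanding. We do not know that co-housing overcomes this. Pilot each direction, and follow both sets of variants for four weeks.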